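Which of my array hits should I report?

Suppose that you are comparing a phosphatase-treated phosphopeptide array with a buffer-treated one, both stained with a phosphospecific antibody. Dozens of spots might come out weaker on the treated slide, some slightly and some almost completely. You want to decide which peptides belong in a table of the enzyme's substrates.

Measure product in solution before entering any peptide as a substrate. Even a blank spot shows only that antibody failed to bind, and there is some thin evidence that inactive phosphatase can produce hits.

Assay soluble hits at 0.5–50 µM, with a known substrate and a randomly selected non-hit. Quench at several times over 1–120 minutes with trifluoroacetic acid (1% final), and quantify both peptide forms by HPLC.

To choose hits for that assay, run paired slides with buffer, enzyme and the same concentration of catalytic mutant. Score 1 − (treated signal / buffer signal) against one threshold, such as 70%, including between the buffer slides.

- If buffer yields hits or pairs differ, correct staining and normalization first.
- If mutant hits repeat, try washing every slide in 6 M and then 3 M urea, 20 minutes each, before staining. Regained signal indicates masking, while lasting loss means testing the mutant stock for product formation.
- If only active enzyme yields hits, list them as candidates, and move each into the substrate table once HPLC shows its product.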